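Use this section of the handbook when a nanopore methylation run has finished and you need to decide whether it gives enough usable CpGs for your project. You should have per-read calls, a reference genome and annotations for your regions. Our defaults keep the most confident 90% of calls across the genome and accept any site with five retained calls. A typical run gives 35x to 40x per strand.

Some CpGs, apparently mostly unmethylated, fail confidence filtering in read after read, so good average depth does not guarantee usable sites.

1. Tally each site's calls before and after filtering, to separate shallow coverage from rejection.
2. Sort sites into islands, promoters and GC bins, because genome-wide totals dilute local losses.
3. Report the fraction of each category's sites that reached five calls before filtering but not afterward. Islands may lose about a tenth.
4. Judge the run on those fractions, because that rough figure is not well established across callers.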